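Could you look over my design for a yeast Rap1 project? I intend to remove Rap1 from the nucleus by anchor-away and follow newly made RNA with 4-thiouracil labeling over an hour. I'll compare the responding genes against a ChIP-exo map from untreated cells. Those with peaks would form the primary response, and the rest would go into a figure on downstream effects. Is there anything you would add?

I would check that second group before drawing the figure, because ChIP-exo misses real Rap1 targets. Count how many independently established targets your map contains, then look up the absent ones and your motif-bearing responders in good ChIP-seq data. For Rap1, expect ChIP-seq to recover most of the missed targets, while calling about twice as many genes.

Responders with a promoter peak over a motif are well supported as direct. Keep those with only a proximal motif as candidates. The motif is a guide of uncertain accuracy, but failing in two maps doesn't exclude occupancy.

Why would such a precise assay miss bound sites? The cause hasn't been pinned down. Near start sites, initiation machinery might hide the epitope or hinder crosslinking, but that is a guess, and dataset sensitivity or peak calling could also be responsible.

So leave the candidates out of your downstream figure for now. If established targets are also absent from both maps, footprint or mutate the candidates' motifs before describing any of them as indirect.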